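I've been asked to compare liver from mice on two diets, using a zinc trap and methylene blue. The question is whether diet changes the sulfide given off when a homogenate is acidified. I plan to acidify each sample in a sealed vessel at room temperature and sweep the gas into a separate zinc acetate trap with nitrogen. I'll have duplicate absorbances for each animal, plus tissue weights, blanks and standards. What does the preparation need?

Zinc and methylene blue remind me of the trouble with hot alkaline protein assays. There, sulfide comes off without a reductant, and adding 0.45 M ascorbate to albumin in 0.2 M NaOH at 80 °C loses much of it. For that kind of job I'd choose hot trisodium phosphate with no ascorbate.

My liver, though, is being acidified at room temperature, and its protein never meets hot base. That problem doesn't arise. Borrowing the phosphate digestion would actually spoil the measurement, because sulfide from protein would overwhelm the small pool I want.

So I'll homogenise quickly in the cold, seal the vessel before introducing acid, and sweep every sample for the same time. Standards and blanks will pass through the whole apparatus so that calibration includes transfer losses. I'll develop the colour, subtract blanks, normalise to tissue weight and average the duplicates before comparing diets. The result covers acid-labile sulfide together with any free sulfide present.

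I'm going ahead with the acid release as planned.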